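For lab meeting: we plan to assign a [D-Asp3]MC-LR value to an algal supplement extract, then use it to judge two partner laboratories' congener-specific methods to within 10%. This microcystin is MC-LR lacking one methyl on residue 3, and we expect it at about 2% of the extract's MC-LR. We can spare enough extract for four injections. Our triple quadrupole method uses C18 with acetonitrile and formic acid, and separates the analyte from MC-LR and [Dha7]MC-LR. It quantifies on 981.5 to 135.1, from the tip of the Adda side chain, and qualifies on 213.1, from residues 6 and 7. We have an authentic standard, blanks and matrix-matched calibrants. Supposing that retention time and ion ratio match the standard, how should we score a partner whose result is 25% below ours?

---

A 25% shortfall would fail the partner only if the assigned value represents one compound. Matching retention time and ion ratio appear to establish that, but the purity of the peak has not been measured.

Several alternatives can be set aside. MC-LR and [Dha7]MC-LR are chromatographically resolved, so neither they nor their source fragments should contribute. Matrix-matched calibrants make a large ionization bias unlikely. An isomer lacking the Adda methoxy methyl would give little 135.1 signal and should disturb the ratio if abundant.

The missing carbon could lie elsewhere, however. Glycine replacing alanine at residue 1, or valine replacing leucine at residue 2, gives the same precursor mass while leaving Adda and residues 6 and 7 intact. Such an isomer would yield both monitored fragments, plausibly in nearly the standard's ratio. The qualifier therefore says nothing about whether residue 3 is the altered one.

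Abundance makes this credible. Microcystin synthetases are known to accept alternative amino acids, and the analyte is only 2% of MC-LR. With similar response, a coeluting variant at about 0.5% of MC-LR would account for the whole disagreement. A partner who resolved it would read low precisely because their method was better. Coelution is only a possibility, and partner error may well be likelier, but the present evidence cannot support a judgment at 10%.

Repeating the same method four times would improve precision without settling this. Two injections should instead use the existing separation with added transitions near 272.1 and 286.1, corresponding to residues 3 and 4 as Asp-Arg and methyl-Asp-Arg, with sensitivity established on standards first. A depressed 272.1 to 135.1 ratio, together with excess 286.1, would indicate another isomer. The other two should use those transitions with different selectivity, such as a phenyl column and methanol.

The partner's result should remain unscored for now. If both separations and the residue 3 fragment support the original value comfortably within 10%, it is a fail. Otherwise, it should be judged against the resolved value, or left ungraded if none can be established.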